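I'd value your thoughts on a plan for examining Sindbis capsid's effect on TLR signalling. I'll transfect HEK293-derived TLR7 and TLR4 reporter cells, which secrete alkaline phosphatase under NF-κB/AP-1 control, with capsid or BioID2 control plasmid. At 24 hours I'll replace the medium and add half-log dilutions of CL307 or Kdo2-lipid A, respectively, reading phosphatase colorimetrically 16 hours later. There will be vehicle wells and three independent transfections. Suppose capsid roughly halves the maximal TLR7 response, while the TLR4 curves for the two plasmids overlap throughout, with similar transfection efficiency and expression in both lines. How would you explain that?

Let's draw the two routes. TLR7 signals from endosomes through MyD88, the IRAKs and TRAF6. TLR4 uses MyD88 too, but also has a TRIF branch. They converge on TAK1, NF-κB and AP-1, after which the cell must transcribe, translate and secrete the same phosphatase.

Our first worry is that abundant RNA-binding capsid simply depresses expression or makes cells sick. To explain the result, it would have to remove about half the reporter output, and that should also happen in the TLR4 line, which has a similar background and similar capsid expression. With those curves overlapping, a general defect is far too small to be the explanation.

Could a saturated TLR4 assay conceal that defect? It might at the top of the curve, but we have overlap throughout the half-log series, including the rising portion where a twofold loss would show. We can set that aside too.

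We should be more careful about locating the block. Unchanged TLR4 output does not prove that MyD88 and the IRAKs are untouched, because TRIF signalling or spare capacity could compensate. Equally, capsid could act on TLR7 abundance, trafficking or endosomal function.

We would therefore read this as selective inhibition of TLR7 signalling, upstream of the shared NF-κB/AP-1 and reporter machinery. The lower maximum suggests reduced signalling capacity that extra CL307 cannot overcome, and untransfected cells may supply some of the remaining response. Interference at the MyD88–IRAK step, on which TLR7 depends completely, is a good candidate, although these curves do not establish it. To locate the effect, we could stimulate the same TLR7 cells with IL-1β and TNF. Loss of the IL-1β response with TNF spared would point to MyD88–IRAK, whereas sparing of both would point to TLR7 or its compartment.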